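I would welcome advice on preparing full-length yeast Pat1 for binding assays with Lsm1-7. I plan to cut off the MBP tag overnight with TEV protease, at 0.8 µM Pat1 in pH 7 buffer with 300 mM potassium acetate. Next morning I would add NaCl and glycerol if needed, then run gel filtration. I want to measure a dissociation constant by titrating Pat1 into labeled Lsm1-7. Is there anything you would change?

What stands out is that tag-free Pat1 will sit overnight in conditions where it condenses. That buffer keeps Lsm1-7 from condensing, but Pat1 condenses there even below one micromolar. Its condensates also resist NaCl and glycerol, though a screen cannot rule out every dose. Arginine dissolves them, and it takes less at one hour than at 24. Your main changes are therefore to test arginine and to add it early.

1. Prepare an arginine stock adjusted to pH 7. Acidity promotes condensation, and pH differences would confuse the comparison.

2. Cleave a small portion in the morning, and use a microscope to note when condensates appear.

3. About an hour later, treat aliquots with buffer alone, NaCl, glycerol or a series of arginine concentrations. Keep final pH and Pat1 concentration equal. The hour is something to aim for, and missing it doesn't mean the sample is lost.

4. Repeat on aliquots left for 24 hours to learn what a delay would cost.

5. Image each sample, spin it, and run the supernatant on a gel. Disappearing droplets alone do not demonstrate soluble protein.

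6. Test the supernatants for Lsm1-7 binding. Include never-condensed Pat1, such as the uncleaved fusion if it stays soluble and binds, in the same additives. This separates interference with binding from poor recovery.

7. Try the best condition at the concentration you will use for the real preparation, since the behavior may change in concentrated stocks. You could cleave in arginine and retain it through gel filtration, or pellet fresh condensates and redissolve them in it. Both routes are unproven, so verify cleavage, yield and binding first.

Don't rely on dilution, which has not been shown to clear existing condensates. RNA makes dissolution by arginine easier, but leave it out here because both partners bind it.

If a salt or glycerol condition does recover active Pat1, use it. Otherwise, take the lowest arginine concentration that does, and dissolve the condensates the day they form.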